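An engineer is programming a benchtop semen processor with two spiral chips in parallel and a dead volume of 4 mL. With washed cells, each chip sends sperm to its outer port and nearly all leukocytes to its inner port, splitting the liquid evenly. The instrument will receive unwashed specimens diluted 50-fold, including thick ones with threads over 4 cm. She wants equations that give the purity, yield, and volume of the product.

Begin with what sets the counts. A particle is retained when its stream lies on the outer side of the split. In buffer, large particles lie inward. In thick semen, even diluted, they can lie outward while sperm keep their usual position. The suspected cause is gel-like material gathering at the inner wall, which no bulk viscosity correction captures.

1. Let ci be the fraction of large particles retained in pass i. If the outer output is reloaded and the inner discarded, their number follows Li = ci × L(i−1).
2. Substituting repeatedly gives cumulative carryover C = c1 × c2 × … × cn.
3. This reduces to c1^n only if the fluid stays unchanged. However, each pass appears to break up and discard interfering material. Expect c to be near one at first and to become small after one or two conditioning passes. The buffer value therefore promises too much, and the first-pass value too little.
4. Sperm yield is likewise R = r1 × r2 × … × rn. Each retained fraction r stays high wherever the large particles go, so R cannot establish purity. Leukocytes per sperm change by the factor C/R.
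5. Even splitting gives Vn = V0/2^n, so sperm concentration rises by R × 2^n.
6. Allowing two passes for conditioning and two for purification gives n = 4. Thus V0 must exceed 16 × 4 = 64 mL. Diluting 1.6 mL to 80 mL leaves 5 mL, whereas starting with 50 mL would forfeit a purifying pass.

To obtain each ci, she should hold the washed-cell flow rate in each chip, count fluorescent 10-µm beads after every pass, and image their return inward. The run ends when C meets her target. Persistent failure calls for more dilution or prewashing. Support across channel designs is thin, so she should validate the instrument with real leukocytes.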